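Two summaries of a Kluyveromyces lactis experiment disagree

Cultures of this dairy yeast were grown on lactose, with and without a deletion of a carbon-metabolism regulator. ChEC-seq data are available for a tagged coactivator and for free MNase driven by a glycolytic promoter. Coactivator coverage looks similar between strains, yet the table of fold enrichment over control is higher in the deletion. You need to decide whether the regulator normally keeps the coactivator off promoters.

ChEC-seq reads come from cuts, whose distribution depends on where the enzyme is tethered, how much is present and which DNA is exposed. Your deletion may weaken the promoter that makes free MNase. If the control's scaled upstream signal halves, unchanged binding appears to double.

1. Look for strain differences in westerns of both constructs and in overlaid, depth-scaled controls. If you find any, stop dividing by free MNase.
2. Use each gene's transcription end site instead, since it shares the promoter's enzyme dose. These sites must be open, free of coactivator and spared any selective accessibility change.
3. From counts per million, averaged over consistent replicates, calculate E = log2(U/T). U covers 500 bp upstream of the transcription start, and T covers 500 bp centered on the end site.
4. Compare E between strains across gene groups chosen beforehand.
5. Show the control's own E alongside. Expect low, similar values, and withhold any binding interpretation if it shifts as far as the fusion.

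This normalization has not been benchmarked against alternatives, so test several promoters by ChIP.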